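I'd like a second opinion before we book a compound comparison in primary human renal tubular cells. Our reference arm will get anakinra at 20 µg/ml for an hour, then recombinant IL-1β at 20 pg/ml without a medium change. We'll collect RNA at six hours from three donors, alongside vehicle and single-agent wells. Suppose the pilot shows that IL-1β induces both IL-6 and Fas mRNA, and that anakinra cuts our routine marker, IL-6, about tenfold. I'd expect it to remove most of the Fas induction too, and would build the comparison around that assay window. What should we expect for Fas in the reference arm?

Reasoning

The natural expectation is that Fas falls along with IL-6, because anakinra blocks IL-1R1 before the signal branches towards different genes. For Fas to stay induced, it would need either to respond fully to a little residual signalling or to be driven by something that bypasses that receptor.

Residual signalling is the more plausible route, since cells can respond to very few occupied IL-1 receptors, and genes differ in how easily their responses saturate. A tenfold fall in IL-6 would not, by itself, guarantee much fall in Fas. Here, though, the two proteins are of similar size, so you have roughly a millionfold molar excess of an antagonist with broadly comparable receptor affinity. It arrives an hour early and stays in the medium. That should leave negligible receptor occupancy by IL-1β, and substantial loss of anakinra over six hours is unlikely. The remaining tenth of IL-6 could simply be basal expression.

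What about a bypass? Endotoxin carried in with only 20 pg/ml of recombinant cytokine should be negligible. A secondary mediator such as TNF could induce Fas, but its release would first require the IL-1 signal you have blocked. Slow decay of Fas mRNA would matter if you were reversing an established response, whereas pretreatment prevents the extra transcript from accumulating. Any effect of anakinra itself will show in your single-agent wells.

None of these gives me a good reason to doubt your expectation. I am fairly confident that anakinra will remove most or all of the Fas induction, leaving it near the anakinra-only level. That need not be a tenfold drop in total Fas mRNA, since complete blockade of a threefold induction gives only a threefold fall. Book the comparison as planned, taking each donor's Fas rise above baseline as the window.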